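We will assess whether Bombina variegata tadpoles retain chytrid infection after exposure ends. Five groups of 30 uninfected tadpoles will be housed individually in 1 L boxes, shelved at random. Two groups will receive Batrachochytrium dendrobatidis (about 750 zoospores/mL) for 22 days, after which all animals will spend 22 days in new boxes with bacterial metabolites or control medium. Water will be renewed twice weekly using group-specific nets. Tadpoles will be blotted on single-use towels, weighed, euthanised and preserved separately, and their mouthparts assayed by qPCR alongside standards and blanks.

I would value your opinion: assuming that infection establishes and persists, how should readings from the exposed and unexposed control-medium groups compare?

The qPCR will count fungal DNA in the mouthparts, which are the keratinised tissue that this fungus colonises in tadpoles. As long as the animals are sampled before shedding those structures at metamorphosis, that is the right place to look, so I am left asking whether DNA could get there by another route.

Could fungus or DNA reach the unexposed animals during handling? Zoospores travel in water and on wet equipment, and qPCR can detect very little. But each tadpole has its own box, nets stay within groups, towels are used once and bodies are preserved separately. That leaves stray splashes and dissection tools, which I would clean with bleach between animals. To blur the comparison, transfer would have to infect many controls or deposit DNA rivalling that in colonised tissue. An occasional trace is the most I would expect, and the blanks will help reveal contamination at the assay stage. A net could move zoospores among exposed animals, which might slightly raise prevalence within that group, but it would not make the unexposed group positive.

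I also wonder whether leftover inoculum could mimic retained infection, since qPCR detects dead fungus too. However, the animals move to new boxes and go through about six water renewals over 22 days, while their mouthpart keratin continually wears and is replaced. Passive carryover should be tiny beside an infection that is still reproducing.

Assuming that infection establishes and persists, I expect the exposed control-medium group to give clearly positive readings, with loads probably varying widely among individuals, while the unexposed group stays at or below the detection limit, like the blanks. That contrast can fairly be read as infection still present 22 days after exposure ended.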